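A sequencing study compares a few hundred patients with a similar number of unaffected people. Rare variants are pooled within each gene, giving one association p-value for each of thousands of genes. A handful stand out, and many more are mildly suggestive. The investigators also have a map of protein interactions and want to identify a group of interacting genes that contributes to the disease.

Rare variants have few carriers, so many causal genes rank high without reaching significance. HotNet2 can recognize them by their connections, but diffusion moves too little heat to recover unheated genes. A cutoff of FDR 0.05 therefore discards the very genes we hope to gain.

How far should the list extend? Null p-values are roughly uniform, so among m tests about m × p(j) nulls fall at or below the jth smallest value. Their estimated share of that list is m × p(j)/j. Minimizing over j ≥ i gives q(i).

Near q = 0.5, about half the candidates may be noise. Going deeper, to a fixed 50 or 100, supplies nulls that connect by chance and can dominate the output.

Hence, select network genes with q < 0.5. Usually fewer than 20 qualify, and you then select the top 20 network genes. Set their heat to −log p and all other heat to zero, and report all four δ thresholds.

Both constants are practical choices with limited support. Permuting phenotypes and repeating the whole analysis shows what chance alone produces.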